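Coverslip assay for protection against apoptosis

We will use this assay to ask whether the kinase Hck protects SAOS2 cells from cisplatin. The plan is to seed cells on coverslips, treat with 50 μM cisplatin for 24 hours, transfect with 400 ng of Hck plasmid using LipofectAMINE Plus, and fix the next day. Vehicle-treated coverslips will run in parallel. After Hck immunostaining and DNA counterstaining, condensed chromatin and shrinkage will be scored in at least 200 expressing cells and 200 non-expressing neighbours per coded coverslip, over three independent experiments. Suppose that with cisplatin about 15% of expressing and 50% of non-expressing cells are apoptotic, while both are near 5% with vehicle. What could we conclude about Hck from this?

We could not conclude that Hck protects. The difference between 15% and 50% could arise with an inert protein, because the cells receive cisplatin before they receive the plasmid.

After 24 hours in 50 μM cisplatin, many cells will be badly damaged or already committed to apoptosis. To score as expressing, a cell must then take up DNA, transcribe it and make enough protein to stain. The least damaged cells are best able to do this, while dying cells fall mostly into the non-expressing group. Health therefore determines expression, and with half the neighbours apoptotic, this sorting could readily account for the entire gap. Hck also arrives too late to influence the first day of the damage response.

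The matching 5% values with vehicle show only that Hck expression is not appreciably toxic by itself. They cannot reveal this selection, since almost all those cells were healthy at transfection. Coding the coverslips and repeating the experiment would reproduce the same bias.

The assay should be run in the opposite order: transfect, allow about 24 hours for expression, and then add cisplatin. Parallel coverslips should receive a control plasmid such as GFP, scored in the same way, and kinase-dead Hck would test whether catalytic activity is needed. Protection would be supported if Hck-expressing cells showed consistently less apoptosis than GFP-expressing cells after the same treatment.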